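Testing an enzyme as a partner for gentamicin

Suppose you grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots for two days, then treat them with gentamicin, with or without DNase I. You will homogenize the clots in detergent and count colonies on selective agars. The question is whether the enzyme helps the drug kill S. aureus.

Expect more S. aureus colonies with DNase I, even when gentamicin is present. The probable reason is that the enzyme separates clusters, each of which would have formed just one colony. Comparing two arms alone could therefore condemn a useful enzyme.

Add untreated and enzyme-only clots to reveal the enzyme's own effect, but do not subtract it, since it may include growth. Examine every arm's plating suspension microscopically. If clumping differs, try briefly digesting washed samples from all arms, confirming that this spares dispersed cells. Judge DNase I only once clump sizes match.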